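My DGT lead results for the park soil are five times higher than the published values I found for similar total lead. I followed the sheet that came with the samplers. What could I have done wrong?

Possibly nothing. Soils with similar total lead can easily differ fivefold by DGT, especially if yours is more acidic, sandier or lower in organic matter. I'd check these in order.

1. Make sure the comparison is fair. Match soil pH, moisture and deployment time, since wetter soil and shorter deployments tend to read higher. Check that both figures are DGT concentrations in the same units.

2. Rework one result by hand. Look for a dilution applied twice, and check the time in seconds, window area, gel plus filter thickness and diffusion coefficient for your temperature. The usual Chelex elution factor of about 0.8 cannot explain fivefold.

3. Confirm the binding gel and that the sheet matches it. Most published values use Chelex, whereas TK100 can read several times higher, probably because it releases protons that mobilise lead, especially in poorly buffered soil. If you have TK100, run Chelex alongside, and use the Chelex result if they clearly differ. A lower pH under the window after deployment would support that cause.

4. Elute an unused sampler to check for contamination. If that is clean but replicates scatter, suspect soil on the gel, and rinse the devices thoroughly before opening.

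If the cause is still unclear, repeat with triplicate Chelex devices and a blank, wetting the soil to the published moisture a day or two beforehand and deploying for 24 hours. Measure porewater lead too. DGT should come out below it, and if it does and the result repeats, I'd believe your number.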